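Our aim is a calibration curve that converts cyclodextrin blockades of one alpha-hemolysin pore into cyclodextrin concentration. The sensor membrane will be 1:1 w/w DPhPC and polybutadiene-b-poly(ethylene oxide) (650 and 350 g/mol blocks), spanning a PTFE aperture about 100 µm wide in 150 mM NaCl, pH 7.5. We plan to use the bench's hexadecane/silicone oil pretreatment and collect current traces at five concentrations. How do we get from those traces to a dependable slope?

Work backward from the slope. For simple binding to one pore, the mean unblocked interval τ obeys 1/τ = k_on × c. Each interval is found by detecting transitions in the current, which is the sum of pore current and membrane leak. A steady offset can be subtracted, but any fluctuations in a leak can hide blockades or imitate them. Missed events lengthen τ and false ones shorten it. The calibration therefore rests on the seal.

That is where the plan needs changing. The 1:1 hexadecane/silicone mixture, at 2% v/v in pentane, works for pure DPhPC but leaves this hybrid leaky. Proceed as follows.

1. Use a chamber and film without silicone residue. Traces may be harmless, but the precaution is cheap, and a good DPhPC seal does not show that they are absent.
2. Put one drop of 4% v/v hexadecane in pentane on the aperture, with no silicone oil. This is the decisive change.
3. Wait about two minutes, then form the bilayer from the blend at 5 mg/mL in pentane.
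4. Aim for a leak below 10 pA at 100 mV, and check capacitance to exclude an oil plug.
5. Insert one pore and measure τ at each concentration.
6. Fit 1/τ against c to obtain k_on. An unknown then has c = 1/(k_on × τ).

Is the new pretreatment sure to work? For this polymer, ratio, aperture and buffer, it is known to give seals fit for single-pore recording, although each membrane still has to pass step 4. The explanation is unsettled. Silicone may interfere, or the mixture may supply too little hexadecane, and the remedy holds in both cases. If you still see leaks, retry with a new film and cleaned chamber alongside a DPhPC control. Build the curve only from membranes that pass, using 4% hexadecane alone.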